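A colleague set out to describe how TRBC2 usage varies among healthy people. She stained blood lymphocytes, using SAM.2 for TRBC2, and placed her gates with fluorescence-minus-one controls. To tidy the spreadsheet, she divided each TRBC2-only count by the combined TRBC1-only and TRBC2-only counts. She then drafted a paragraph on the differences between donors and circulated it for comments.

Before interpreting those differences, she should inspect the cells her calculation discarded. Healthy αβ T cells rarely lack both chains. If more than a few percent appear double negative while TRBC1 is well resolved, she has probably missed TRBC2+ cells.

Anti-TRBC2 clones are not equivalent, and SAM.2 can lose a share that varies by donor, sometimes a third or more. That can pass for biology. Her controls show only background, and her normalization removes missed cells from both numerator and denominator, leaving the result too low. Evidence from different laboratories is mixed, so her own plots must settle whether this happened.

She should regate on all live, single CD3+TCRγδ− lymphocytes and check that the TRBC2+ and TRBC1-negative percentages match within a few points. If they diverge, the best remedy is to repeat and validate the dual stain, perhaps with JX1.1 or KFNM.

Failing that, wherever TRBC1 forms two clean peaks, she can split them at the valley and report 100 × TRBC1-negative cells / all αβ T cells, labeled as inferred. This shortcut should not be carried over to patient samples or recently activated cells.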